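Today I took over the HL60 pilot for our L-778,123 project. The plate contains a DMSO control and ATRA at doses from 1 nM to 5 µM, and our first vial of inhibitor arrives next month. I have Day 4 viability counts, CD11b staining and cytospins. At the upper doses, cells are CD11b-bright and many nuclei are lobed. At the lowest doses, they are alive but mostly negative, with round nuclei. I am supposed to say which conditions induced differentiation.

Is there any reason to doubt the negative wells? There would be if they had been sitting in L-778,123. That compound keeps surface CD11b low, probably by disturbing vesicle traffic, and prevents lobulation even while the granulocytic program runs. I would then need transcripts to make the call, backed by a one-day pulse and washout to see whether markers and respiratory burst develop.

But we do not have the compound yet. This plate is a plain ATRA titration, with nothing added that would interfere with prenylation. The bright upper doses also show that the antibody works and that these cells can respond.

I can take the measurements at face value. I will exclude dead cells and doublets, plot the CD11b-positive fraction against dose, and check the trend against nuclear counts made blind to treatment. Wells that resemble DMSO get reported as showing little or no differentiation by Day 4. I will recommend a dose that gives a strong response with good viability, then repeat it on an independent culture.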